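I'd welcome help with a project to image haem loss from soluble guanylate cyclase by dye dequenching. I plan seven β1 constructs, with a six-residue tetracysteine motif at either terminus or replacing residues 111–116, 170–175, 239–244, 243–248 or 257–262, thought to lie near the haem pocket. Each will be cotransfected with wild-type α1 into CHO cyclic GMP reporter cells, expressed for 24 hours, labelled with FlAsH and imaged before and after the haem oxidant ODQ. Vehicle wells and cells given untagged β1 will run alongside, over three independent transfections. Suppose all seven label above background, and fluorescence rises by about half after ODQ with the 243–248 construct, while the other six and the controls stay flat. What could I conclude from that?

Your flat controls and six unresponsive constructs make ODQ fluorescence or a general effect on FlAsH unlikely, since either should appear across the labelled wells. Two other differences don't cancel so neatly.

First, ODQ changes the haem's oxidation state before any haem leaves. Ferric haem absorbs differently from ferrous haem, so it may quench FlAsH differently while still bound, and this would show only where the dye is well placed. If the dye starts 80% quenched, a roughly 40% fall in transfer rate would give your entire rise. That is a sizeable change, but altered spectral overlap plus a small movement could supply it, because transfer depends on the sixth power of distance.

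Second, replacing residues 243–248 and attaching FlAsH could loosen haem binding or impair the enzyme. Labelling shows only that the motif is accessible, and untagged β1 cannot report its own haem loss. Even a real loss might therefore overstate what wild-type enzyme does. Likewise, the flat constructs could be haem-free already or poorly positioned.

You could conclude that 243–248 is an ODQ-responsive candidate sensor, consistent with dequenching, but you would not yet have shown haem loss. Use your cyclic GMP readout to compare the labelled construct with wild type for responses to NO and cinaciguat, before and after ODQ. A haem-free version, such as Y135A/R139A, should start bright and stay flat. Then, in lysate or purified protein, check whether brightening follows the rapid oxidation shift in the Soret band or the slower loss of bound haem.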